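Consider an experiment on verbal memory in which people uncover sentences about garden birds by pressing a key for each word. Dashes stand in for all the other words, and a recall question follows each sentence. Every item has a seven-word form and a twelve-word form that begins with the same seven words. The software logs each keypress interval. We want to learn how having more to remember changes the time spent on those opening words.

An interval reflects both the word's difficulty and the reader's pace, so write RT = word cost × reader pace × length factor × noise.

The obvious analysis sets the length factor to one for opening words, since the ending is still unread. Yet it can be near 0.75, even with recall always tested. Readers might see more dashes and allow less time per word, though that explanation is untested.

Taking logs makes the factors additive. Identical words cancel between versions, leaving the length term plus any difference between readers. Random assignment removes the latter on average, provided trial counts, fillers and questions match. On shared words, therefore, fit:

log(RT) ~ length * trial + (1 | participant) + (1 | item)

Add supported random slopes, standardize trial, and code short as −0.5 and long as +0.5. The codes differ by one, so the length coefficient b gives a percentage change of 100 × (exp(b) − 1). Trust this over the provisional 0.75. Refit without word seven, which carries sentence-final wrap-up in only one version.

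Any manipulation that changes together with length is absorbed into b. It follows that testing anything else requires equal total lengths, at every region.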